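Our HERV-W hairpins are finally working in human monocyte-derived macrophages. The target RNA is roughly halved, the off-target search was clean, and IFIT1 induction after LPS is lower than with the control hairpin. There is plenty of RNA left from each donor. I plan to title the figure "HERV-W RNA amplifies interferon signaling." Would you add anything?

Yes, use that RNA to measure five or so other endogenous retrovirus families your macrophages express, however unlike HERV-W they are. Your knockdown could lower them too, perhaps by reducing interferon or NF-κB drive on their promoters, which sequence searches cannot detect. The evidence is limited, so look for yourself.

Test each hairpin with and without LPS, computing 2^(−ΔΔCt) from reference genes and your control hairpin. Count families as steady only when their confidence intervals exclude a meaningful dip. If others fall, use the title "Targeting HERV-W lowers several retroviral families and interferon signaling."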